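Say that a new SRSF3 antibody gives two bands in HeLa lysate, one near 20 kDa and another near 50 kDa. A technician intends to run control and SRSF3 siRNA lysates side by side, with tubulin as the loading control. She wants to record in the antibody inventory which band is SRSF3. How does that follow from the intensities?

Within the detector's linear range, a band's background-subtracted intensity is I = a × c × L. Here a describes the antibody's response, c is the protein's abundance, and L is the amount of lysate loaded. Dividing by tubulin in the same lane removes L. Comparing the same band between lanes removes a, leaving:

R = (band/tubulin in knockdown) ÷ (band/tubulin in control).

R is therefore the fraction of that protein remaining. The SRSF3 band should have an R well below 1, whereas a cross-reacting protein unaffected by the siRNA should stay near 1.

SRSF3 knockdown in HeLa cells also lowers the nuclear exosome adaptor NEXT, made of RBM7, ZCCHC8 and MTR4. That matters when someone takes a rise in RNA as evidence that SRSF3 targets it for decay. The technician is only identifying a band and draws no conclusion about RNA, so her two lysates and tubulin control do the job.

If the band near 20 kDa, SRSF3's expected size, fades while the upper one holds steady, she should record the lower band as SRSF3.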